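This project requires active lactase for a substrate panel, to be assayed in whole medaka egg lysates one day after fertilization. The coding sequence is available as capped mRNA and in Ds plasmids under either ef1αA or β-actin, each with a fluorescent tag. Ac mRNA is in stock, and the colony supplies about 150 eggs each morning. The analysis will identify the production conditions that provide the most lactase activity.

The preferred condition will be ef1αA plasmid plus Ac mRNA injected into the yolk, since whole-egg lysates include protein made outside the embryo. We anticipate roughly 3.5 times the cytoplasmic activity, with modestly reduced survival. Because that expectation rests on a different protein, every construct will be tested at both sites. We will neither shortlist on cytoplasmic results nor average across sites, as the constructs should tie in cytoplasm and only ef1αA should gain substantially in yolk. Pairings will be ranked by activity per positive egg × survival fraction × positive fraction.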